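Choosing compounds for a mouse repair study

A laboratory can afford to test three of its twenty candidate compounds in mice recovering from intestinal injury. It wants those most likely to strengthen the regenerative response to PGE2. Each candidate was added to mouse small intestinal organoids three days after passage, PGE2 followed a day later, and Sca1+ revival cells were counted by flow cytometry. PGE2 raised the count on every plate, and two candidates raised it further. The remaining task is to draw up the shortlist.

The shortlist should wait until the eighteen negatives have been retested in younger cultures. YAP, which drives the revival state, is spontaneously active for roughly 72 hours after plating and then declines. A compound that only sustains this activity can enhance PGE2 when added on Day 1 and appear inert on Day 3. PGE2 itself works at either age, so its success cannot validate those negatives.

Plate on Day 0, add candidate or vehicle on Day 1, refresh with or without 500 nM PGE2 on Day 2, and measure the Sca1+ percentage of live cells on Day 3. Include both existing hits, with 500 µM melatonin as a reference enhancer. For each biological replicate, calculate (combination − PGE2 alone) − (candidate alone − vehicle). Shortlist candidates with reproducibly positive values, increased Clu expression and no excess death.

The evidence for this timing effect is limited to melatonin at a high concentration, so compare early and late addition for the finalists. Until the retest, list the eighteen as negative on Day 3 and untested during early YAP activity.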